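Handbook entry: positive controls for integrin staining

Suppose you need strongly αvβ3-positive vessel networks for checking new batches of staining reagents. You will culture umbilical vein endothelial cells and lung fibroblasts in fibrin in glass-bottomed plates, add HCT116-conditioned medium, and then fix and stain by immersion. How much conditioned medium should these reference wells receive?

Endothelial αvβ3 in plates increases with the conditioned fraction. Maximising it is a poor guide when chip vessels must carry flow, since perfusion is unreliable from one-half upwards, though how often it fails is unmeasured. Immersion staining needs no flow, so optimise normally.

1. Test zero, one-third, one-half and two-thirds, because higher doses add signal.
2. Image at identical, unsaturated settings, so that intensities are comparable.
3. Adopt the fraction with the strongest specific staining in intact gels, because brightness is what this control needs.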